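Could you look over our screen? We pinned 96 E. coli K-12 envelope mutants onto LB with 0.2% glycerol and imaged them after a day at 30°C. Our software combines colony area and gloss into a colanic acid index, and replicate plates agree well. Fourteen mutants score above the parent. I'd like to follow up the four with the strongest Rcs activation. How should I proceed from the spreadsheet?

Keep all fourteen for now, along with any faintly glossy borderline mutants. Your camera shares the eye's limitation: large, wet colonies can reflect shedding, while a strongly activated mutant that holds on to its capsule may score modestly. Reproducibility does not remove that bias.

1. Grow the candidates and parent in the same medium without agar at 30°C. Sample during exponential growth and stationary phase, as the order may change.
2. Centrifuge 1 ml of each for 10 minutes at 3,300 × g. Divide the turbidity halfway down by the initial reading. Where much remains, extract RNA from whole culture, or you may discard your best cells.
3. Quantify *wza* and *rprA* by RT-qPCR relative to 16S rRNA, then to the parent. Pick your four from these values.
4. Delete *wcaJ* in the finalists and check that gloss and poor pelleting both disappear.

Don't just invert the spreadsheet. Support for this mismatch is limited, so plot your index against the transcripts to see how your collection behaves.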